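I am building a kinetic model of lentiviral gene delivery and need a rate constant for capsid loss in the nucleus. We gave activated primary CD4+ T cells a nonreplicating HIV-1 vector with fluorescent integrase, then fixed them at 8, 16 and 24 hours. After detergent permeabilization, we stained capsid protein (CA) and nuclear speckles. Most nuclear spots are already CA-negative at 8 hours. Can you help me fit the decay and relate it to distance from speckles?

A fit to these images would probably report rapid uncoating where CA is merely hidden. CPSF6 coats nuclear capsids and keeps antibodies off, even when cytoplasmic particles stain well. You need new samples.

1. Pilot four conditions: untreated, the CPSF6 competitor PF74, methanol, and both. Expect to need both in primary CD4+ T cells, as in SupT1. Either works alone in HeLa-derived cells, so validation does not transfer, and macrophages would need a separate pilot.
2. Confirm that integrase fluorescence survives methanol, and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA. CPSF6 loss alone does not prove antibody access.
3. Add 15 µM PF74 at 37°C at 6, 14 and 22 hours, each for 2 hours, with DMSO partners. Use a shorter pulse if your pilot shows it is effective.
4. Attach cells to coated glass without removing the drug. Fix for 15 minutes in 4% formaldehyde and wash.
5. Extract in ice-cold methanol for 10 minutes, wash in PBS, block and add antibody.
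6. Segment in three dimensions on integrase. Compare nuclear counts with DMSO at every time point. Labs differ on whether PF74 makes spots vanish, and any loss could bias your curve.
7. Divide each spot's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample. Expect about 0.5 at the nuclear envelope, since only half of virion CA forms the capsid. Nuclear values may exceed 1 because capsids cluster.
8. Measure speckle distances, DNA exposure and native CPSF6 association in parallel cells without PF74. The drug can relocate complexes, open capsids and expose their DNA.

Even the corrected curve describes CA signal per spot, which establishes neither CA per capsid nor intactness. Before calling its slope an uncoating rate, you need higher-resolution imaging of capsid integrity in PF74-free cells.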